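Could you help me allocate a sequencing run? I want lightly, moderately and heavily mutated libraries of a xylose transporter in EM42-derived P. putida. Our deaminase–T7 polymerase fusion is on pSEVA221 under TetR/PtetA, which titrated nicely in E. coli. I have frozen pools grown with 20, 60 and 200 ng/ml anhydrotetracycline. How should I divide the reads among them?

First test GFP in that exact cassette and backbone, because your pools may effectively be replicates. Despite good E. coli regulation and low copy number, expect nearly full expression without inducer here, or about 1-fold induction.

Run cytometry on both hosts with zero and 200 ng/ml at zero, one and two hours, including empty-vector cells. Calculate (induced − empty)/(uninduced − empty) from medians. If bright peaks overlap, rebuild your tiers by varying deaminase and uracil repair before allocating reads.

Do check, since evidence is sparse and labs disagree. Some identically named cassettes regulate well in this species.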